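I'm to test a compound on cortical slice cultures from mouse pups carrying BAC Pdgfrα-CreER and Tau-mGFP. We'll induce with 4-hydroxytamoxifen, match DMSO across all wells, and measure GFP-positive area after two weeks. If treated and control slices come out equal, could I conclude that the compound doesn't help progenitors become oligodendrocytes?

Solvent differences are the usual objection, but every well gets the same DMSO. My concern is that I'd be assigning all the signal to one lineage on the driver's reputation. Such reputations are earned with a particular reporter, and another may reveal quite different cells.

In adults, limited evidence says that this driver, the Kang line, is specific with Rosa26-YFP but labels the CNS broadly with Tau-mGFP, even after one tamoxifen dose. Neurons might be responsible. For pup slices I can only suspect the same, but unrelated GFP would bury a real gain, so equal areas wouldn't show that the compound is inactive.

I'll first stain pilot slices for GFP and PDGFRα, including vehicle and Cre-negative controls, and require separable lineage cells. For tracing I'll pilot the weaker Rivers Pdgfrα-CreERT2 line, the choice in adults. Since it marks some progenitors along with their offspring, I'll classify cells individually. Any negative result then needs confirming in Kang slices without Tau-mGFP, by counting EdU-positive, CC1-positive cells.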